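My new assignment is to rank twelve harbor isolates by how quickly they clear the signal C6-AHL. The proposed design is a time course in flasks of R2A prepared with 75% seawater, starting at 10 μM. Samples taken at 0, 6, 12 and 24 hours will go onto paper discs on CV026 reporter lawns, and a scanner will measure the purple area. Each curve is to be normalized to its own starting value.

A falling curve would not prove that the cells did anything. This medium alone can extinguish the CV026 response within a day, and dividing by time zero would credit that decline to all twelve strains. Subtracting a blank will not rescue samples once the blank itself has no halo.

So I will raise the cells in R2A, harvest them by centrifugation, and start the clock after resuspending them in phosphate-buffered saline with 10 μM C6-AHL. At each time, I will compare them against a matching cell-free flask, whose halos must stay strong.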